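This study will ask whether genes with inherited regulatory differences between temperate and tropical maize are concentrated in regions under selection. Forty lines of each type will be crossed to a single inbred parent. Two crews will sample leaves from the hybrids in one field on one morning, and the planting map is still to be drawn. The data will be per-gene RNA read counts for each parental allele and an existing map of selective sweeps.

The enrichment test depends on a sound gene list. In this material, allelic ratios at a minority of genes, numbering hundreds, vary with collection order, and those genes could enter the list if the types were sampled separately. Because time and location remain competing explanations, we will balance both.

Temperate and tropical hybrids will be sown as adjacent pairs in randomised blocks. Each crew will collect whole pairs in field order, recording crew, order, time and position. After reference-bias filtering, which is not expected to remove order effects, we will plot type against order and position to confirm overlap.

For each gene, we will fit log2(line allele count/common parent count) on type, block, crew and a cubic polynomial of order within crew, weighted by the precision expected from read count. We will report how many genes vary with order beside how many differ by type.

Only genes that differ after adjustment will be tested for sweep enrichment, against a background of all testable genes. If the types end up collected consecutively, we will report the contrast as confounded and postpone enrichment until an interleaved repeat.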